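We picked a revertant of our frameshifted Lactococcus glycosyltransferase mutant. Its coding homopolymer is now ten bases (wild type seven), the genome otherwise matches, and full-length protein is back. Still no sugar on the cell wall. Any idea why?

My best bet is that the restored protein is inactive. Ten bases is three more than wild type, so the frame is back but the enzyme has an extra amino acid. One residue can disturb a helix, substrate-binding loop or membrane segment without changing the band on a blot. Map the insertion onto an AlphaFold model and an alignment of homologues. A conserved or buried position would support this, while a variable surface loop would count against it.

The deciding experiment is to put the seven-base allele, the ten-base allele and empty vector into both the original mutant and the revertant, with wild type alongside. Use the same promoter and check that protein levels are similar. If your strain carries nisRK, nisin induction at about 0.1 to 1 ng/ml is a sensible start. Sequence the tracts in the cultures you assay, since they can slip again.

If only the seven-base allele restores the sugar, the extra residue is responsible. Repair the chromosome to the wild-type protein sequence, ideally interrupting the run with synonymous changes. If you prefer a natural revertant, screen more colonies and keep only those with exactly seven bases.

If both alleles restore it, the ten-base enzyme works, but perhaps too weakly at native levels. Compare its abundance and membrane association with wild type, and lower the induction to expose partial activity.

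If neither works, suspect another break in the pathway, such as precursor supply or export. A matching genome makes this less likely, but check what it was compared with, because a defect already in the mutant would be inherited. Ordinary SNP calling can also miss insertion sequences and plasmid loss, so compare coverage against the sugar-positive parent.

Before cloning, repeat the sugar assay once with wild type grown in the same medium to the same phase. Lectin or antibody staining can miss low levels, so use cell wall monosaccharide analysis if the result is borderline.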